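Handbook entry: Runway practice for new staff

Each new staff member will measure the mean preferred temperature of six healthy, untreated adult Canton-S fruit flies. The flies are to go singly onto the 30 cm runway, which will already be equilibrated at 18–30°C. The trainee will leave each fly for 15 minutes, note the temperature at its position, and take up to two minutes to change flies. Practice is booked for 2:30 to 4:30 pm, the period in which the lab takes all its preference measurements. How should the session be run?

1. Start at 2:30 pm. Canton-S flies prefer warmer temperatures as the day advances, which distorts results when long trials spread a large batch over many hours. Six flies need at most 102 minutes, so this batch fits the usual period.
2. Recheck the gradient between flies, so that all six face the same choice.
3. Keep the 15-minute wait. Three minutes gives a similar average for single Canton-S adults on this length of runway, but nothing here requires the saving.
4. Average the six readings and record that as the result.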